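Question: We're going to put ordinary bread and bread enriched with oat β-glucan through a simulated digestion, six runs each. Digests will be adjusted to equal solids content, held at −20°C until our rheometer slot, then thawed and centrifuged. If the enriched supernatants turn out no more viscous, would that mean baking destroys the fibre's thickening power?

Best answer: Unequal dilution is the usual suspect, but you're matching solids. However, baking isn't your only temperature treatment, and one done merely for convenience can also wipe out a signal. In antibody blotting, the customary boil can make a protein's band disappear, possibly by aggregation, so the cells seem never to have made it.

I'd question your freezer. Frozen and thawed pig digesta can show next to none of β-glucan's viscosity effect, probably because the polymer clumps. If bread digests behave likewise, you'd blame the oven for a storage loss.

Check by measuring each supernatant before and after heating it, sealed, at 80°C for 10 minutes. Mix, cool, and keep the rheometer settings identical. Heat the ordinary bread digests too, as control viscosity can also climb. If the enriched samples then pull ahead, thickening capacity survived baking. If not, test a fresh digest before accepting the negative.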